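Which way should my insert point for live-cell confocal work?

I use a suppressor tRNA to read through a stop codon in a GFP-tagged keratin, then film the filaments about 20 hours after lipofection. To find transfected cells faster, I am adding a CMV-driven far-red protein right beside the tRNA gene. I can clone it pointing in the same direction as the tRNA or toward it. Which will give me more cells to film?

Neither is a good bet, so co-transfect the far-red marker as its own plasmid. In both layouts, a busy Pol II promoter can hamper the neighboring Pol III gene, leaving severalfold fewer cells with readthrough, perhaps under one in fifty. You could easily overlook this, because far-red cells remain common and any green cell you choose looks fine.

This rests on limited evidence, so check your own dishes. With tRNA plasmid copies matched, count green cells among all live cells in random fields, with and without the separate marker.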